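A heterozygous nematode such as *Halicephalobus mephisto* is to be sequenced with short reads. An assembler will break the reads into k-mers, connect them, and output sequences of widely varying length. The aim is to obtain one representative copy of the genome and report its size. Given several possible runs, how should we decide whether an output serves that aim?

First total each output at both 200 bp and 1 kb cutoffs. Merely cutting a genome conserves length, but assembly need not. In *H. mephisto*, shattered Platanus and SOAPdenovo2 outputs grow by half while omitting real sequence. Because the surplus is mostly below 1 kb, raising the cutoff exposes it.

These outputs also show too few SNPs per base on read mapping, so compare that rate with GenomeScope's estimate, which needs no assembly.

Finally, filtering only subtracts and cannot restore omissions. When steep shrinkage accompanies low heterozygosity, change the setting or assembler and rebuild.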